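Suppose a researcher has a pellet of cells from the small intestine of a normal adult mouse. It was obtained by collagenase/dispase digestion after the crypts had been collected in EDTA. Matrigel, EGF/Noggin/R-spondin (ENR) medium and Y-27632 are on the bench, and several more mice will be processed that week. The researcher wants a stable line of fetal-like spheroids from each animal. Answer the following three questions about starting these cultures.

1. How should the pellet be seeded? Spread it in liquid ENR on set Matrigel, allow one hour at 37°C, and remove the liquid. Overlay with gel, let it set, and add ENR containing 10 µM Y-27632.

2. Why not mix it into gel? That skips surface attachment, even with an underlay. Expect roughly a third of mice to yield when embedded directly, against nearly all after attachment.

3. How certain is this? It rests on one laboratory, and activation by cell spreading is unproven. Check by dividing a digest between both formats.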